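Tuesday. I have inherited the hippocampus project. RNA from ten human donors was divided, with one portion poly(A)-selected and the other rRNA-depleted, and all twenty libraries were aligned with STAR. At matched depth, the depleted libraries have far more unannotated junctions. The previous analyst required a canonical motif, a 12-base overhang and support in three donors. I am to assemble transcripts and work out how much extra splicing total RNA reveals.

Before assembling, I need to know whether those reads were spliced at all. Depleted libraries are full of intronic repeats, and STAR can score a slightly mismatched, unspliced read better by dividing it between neighboring copies. In brain I should expect this in several percent of spliced alignments after depletion, against about one percent for poly(A). That alone could produce an excess. The inherited filters won't help much, because repeats can supply motifs and long overhangs in every donor.

So I will run EASTR on all twenty BAM files. Its logic is as follows.

1. Take 100 bases centered on each splice site and align the two windows permissively in minimap2 (k-mer 3, window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32, extension 2/1). Junctions without an alignment stay.
2. Take the middle 30 bases of each aligned segment, plus a hybrid of the 15 exonic bases from each side. Count end-to-end genomic hits with Bowtie2.
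3. Similarity is two-anchored when it reaches at least seven bases on both sides of both sites, with starts offset by under 14. Flag these junctions if both segments map repeatedly or the hybrid maps contiguously.
4. Among the others, spare likely duplicated exons, with offsets of at least 43 and no hybrid hit. Flag the rest only when both segments have about ten hits or more.
5. Remove the supporting alignments, and screen the guide annotation too.

Removals should be overwhelmingly unannotated and score poorly in SpliceAI. I will assemble before and after filtering, expecting almost no reference transcript losses, and inspect any in tandem gene families.

Then I will report each preparation's flagged fraction and recount distinct junctions, since alignment percentages don't give that number. Only the remaining excess deserves a biological explanation. The screen has little experimental validation, so I will call the survivors candidates.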